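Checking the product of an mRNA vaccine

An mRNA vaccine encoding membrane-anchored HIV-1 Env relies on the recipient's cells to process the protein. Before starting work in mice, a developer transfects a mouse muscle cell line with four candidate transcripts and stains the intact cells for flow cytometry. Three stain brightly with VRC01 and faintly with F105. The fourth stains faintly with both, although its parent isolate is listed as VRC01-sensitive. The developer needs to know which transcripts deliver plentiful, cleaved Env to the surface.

First measure surface Env with antibodies that bind outside the CD4 binding site. Use both 2G12 and PGT121, which are largely indifferent to cleavage, because either epitope may be missing.

The customary VRC01/F105 ratio would fail the fourth transcript. Yet the glycan at position 197 can shield this site enough to leave abundant, cleaved Env almost unstained, even when VRC01 neutralizes the corresponding pseudovirus.

Next, titrate PGT151, PGT145, F105, b6 and 39F. Divide each mock-subtracted signal by that of the expression marker, and take cutoffs from cleaved and uncleaved controls treated identically. Strong PGT151 with weak F105, b6 and 39F qualifies a candidate regardless of VRC01, and PGT145 adds support. Strong non-neutralizing binding indicates uncleaved or open protein. An expressed Env binding neither group remains unresolved.

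Check qualifying and unresolved candidates against their cleavage-defective mutants, which should gain non-neutralizing binding at equal expression. Then confirm that surface Env blots mainly as gp120. Evidence for this approach is confined to related clade B Envs, so run the controls in the mouse cells too.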